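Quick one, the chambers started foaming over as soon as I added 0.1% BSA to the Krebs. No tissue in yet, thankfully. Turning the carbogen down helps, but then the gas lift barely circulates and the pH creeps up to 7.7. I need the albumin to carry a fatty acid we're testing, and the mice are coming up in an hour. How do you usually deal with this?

Use a trace of silicone antifoam and turn the carbogen back up. Bubbled albumin foams readily, and the pH is rising because too little CO2 is reaching the bicarbonate.

Rinse out the foam, including any in the gas ports, and refill. Touch a pipette tip barely wetted with Antifoam A to each reservoir wall at the waterline, or start with about 0.001 to 0.01% of an emulsion such as Antifoam B. Run a chamber without tissue for 15 minutes at 37°C, confirm good circulation and pH 7.4, then redo your electrode offsets and fluid resistance compensation. Treat every chamber alike, including the BSA vehicle controls. Silicone can take up some fatty acid, so save bath samples with and without antifoam to check recovery.

If you can't borrow any within the hour, equilibrate the tissue in plain Krebs at normal gas flow and add the fatty acid and BSA only at dosing, on the side that needs it. Use pregassed buffer, keep the exposure short and pop the foam as it rises, since overflow carries away your dose. Adding 10 mM HEPES, adjusted to pH 7.4, will slow the drift if you must ease off the gas, though it won't replace oxygenation.

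Check that your BSA is fatty acid free, too, because ordinary BSA brings its own.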